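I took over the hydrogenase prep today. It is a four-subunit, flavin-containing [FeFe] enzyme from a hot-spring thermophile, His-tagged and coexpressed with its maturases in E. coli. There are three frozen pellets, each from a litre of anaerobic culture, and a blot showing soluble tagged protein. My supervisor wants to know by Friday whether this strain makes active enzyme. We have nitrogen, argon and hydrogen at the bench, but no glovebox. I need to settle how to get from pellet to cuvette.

My first instinct is B-PER in a sealed vial, to keep air out. But detergent lysis can leave a complex like this with a few percent of its activity or less, even though it still purifies. I could end up condemning a good strain. Nitrogen-saturated buffers and argon flushing can keep enough oxygen away, so I will sonicate, gassing the pellet, suspension and extract as I go.

One pellet needs 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. The case for this route is limited to one enzyme, and it is unclear whether detergent, oxidation or cofactor loss does the harm. I must therefore treat the buffer and sonication as a package.

I will set about 20% amplitude and alternate 5-second bursts with 5-second rests. The tip stays submerged, argon stays flowing, and ice water holds the sample under 10 °C. Three to five minutes of pulses is only an untested guess for this volume, so I will take samples and stop once released protein plateaus.

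Next comes a sealed spin at 20,000 × g for 20 minutes at 4 °C. The supernatant goes straight onto nickel resin equilibrated in that buffer without FMN.

For Friday, I need specific activities for extract and eluate, since bands cannot answer the question. I will read benzyl viologen reduction at 578 nm and 37 °C under hydrogen saturation, beginning with about 20 µg of purified protein and using nitrogen-saturated buffer as my control. Hydrogen production from reduced methyl viologen will be the confirmation, though physiological partners will remain untested.

The second pellet can show whether fresh dithionite helps, as it reportedly does for some single-subunit enzymes. I will check that the resin tolerates it, then process halves with and without it.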